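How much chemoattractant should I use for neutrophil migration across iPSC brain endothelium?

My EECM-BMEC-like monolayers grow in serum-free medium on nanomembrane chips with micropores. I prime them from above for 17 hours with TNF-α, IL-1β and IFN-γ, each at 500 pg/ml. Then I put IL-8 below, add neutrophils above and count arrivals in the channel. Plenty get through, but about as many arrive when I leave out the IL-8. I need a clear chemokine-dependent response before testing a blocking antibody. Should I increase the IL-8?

Retitrate the priming cytokines first, using 0, 1, 10, 25, 50 and 100 pg/ml of each for your usual 17 hours. Although 500 pg/ml is low for many endothelial protocols, these monolayers can shed cells at a tenth of that. Large gaps give neutrophils an open route and may erase your gradient, so extra IL-8 is unlikely to help.

Before adding neutrophils, look over the entire living layer by phase contrast and record whether any gaps exceed one cell. On companion chips, check one-hour lucifer yellow permeability, corrected for coated blanks. Values up to 0.6 × 10⁻³ cm/min are tight, while those above 1.5 × 10⁻³ indicate disruption. Compare ICAM-1 and nuclear counts with same-day controls, and report chips too damaged to assay.

Your working dose will probably be near 10 pg/ml. Even 1 pg/ml can boost migration substantially, whereas 25 pg/ml usually breaks the barrier. This range is known from only one line and platform, so confirm it, then repeat your IL-8 comparison on covered membranes, still priming from above.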